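Living things often yield in artificial surroundings to challenges that they withstand in their usual ones.

Wheat that resists the fungal disease common bunt outdoors can succumb after artificial chilling and greenhouse growth. Prolonged cold probably weakens some defences, so breeders who trust the indoor result discard useful genes.

Likewise, targocil stops Staphylococcus aureus growing in broth by blocking export of a wall polymer. In human serum, that polymer can accumulate despite far higher doses. Nobody knows why, but again the convenient test overstates susceptibility.

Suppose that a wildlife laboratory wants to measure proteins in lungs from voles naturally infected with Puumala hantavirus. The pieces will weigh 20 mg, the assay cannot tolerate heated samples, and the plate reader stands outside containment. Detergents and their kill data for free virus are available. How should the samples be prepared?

Those data also describe an organism removed from its surroundings. Free virus corresponds to the greenhouse or broth, and lung to the field or serum, so we should suspect that the figures promise too much killing.

Choosing the strongest denaturant is no solution. Hantavirus-infected monolayers stay infectious after 30 minutes in unheated 1% SDS, despite its potency against free virus, while gentler 0.5% NP-40 leaves none detectable.

Neither outcome is established for lung, so NP-40 is only a candidate. Try it on the heaviest infected pieces in the smallest intended volume. Remove the detergent, confirm with a spiked control that survivors could grow, and culture for at least 7–9 days before an immunostained plaque assay. Wild Puumala virus often grows poorly in culture, so seek biosafety approval only if saline-treated pieces of the same lungs yield virus and every detergent-treated replicate stays negative through further passages.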